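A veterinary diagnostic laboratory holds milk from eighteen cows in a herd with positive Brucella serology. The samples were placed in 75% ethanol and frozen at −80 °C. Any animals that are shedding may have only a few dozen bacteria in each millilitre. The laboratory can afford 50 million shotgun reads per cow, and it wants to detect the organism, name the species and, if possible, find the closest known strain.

Sequencing samples DNA roughly in proportion to its abundance. If T, H and B are the masses of target, host and other DNA, target reads per million are approximately r = 1,000,000 × T/(T + H + B). In a total milk extract, H usually exceeds 95% of the sum, leaving r close to zero.

Now lyse the host cells selectively and digest the exposed DNA. If fractions t, h and b survive, the enrichment is t(T + H + B)/(tT + hH + bB). It exceeds one whenever the target survives better than the DNA as a whole. Ethanol damage could therefore cost some target DNA without cancelling the benefit. Brucella can indeed remain detectable at tens of cells per millilitre after such storage, so depletion is the place to start.

Under the laboratory's Brucella containment rules, thaw and mix 4 mL, equivalent to 1 mL of milk. Collect the pellet at 16,000 × g, clear away the supernatant, and add 200 µL of PBS. HostZERO depletion must precede bacterial disruption, or t would collapse too. Then bead beat in a precooled mill at 50 Hz for 3 minutes and purify. Removing H leaves little DNA, so load 50 µL into TruSeq Nano whenever it measures below 2 ng/µL. Obtain r from Kraken2 hits confirmed by BLAST.

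Because t is poorly known and the evidence is limited to one species and kit, measure r with and without depletion in split samples, unspiked milk and milk spiked before preservation. Require an increase that is clearly beyond background.

Expected reads are r times depth in millions. Species identification takes roughly 1,000 reads and a strain or near relative roughly 4,000, so this budget requires r of about 20 or 80, respectively. Map those reads and choose the genome with the lowest ratio of SNPs to covered bases.

A smaller denominator also magnifies reagent DNA, including Pseudomonadaceae, which makes kit blanks essential. Survival varies as well, so keep undepleted material for Staphylococcaceae, Moraxellaceae, rare families and resistance genes.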